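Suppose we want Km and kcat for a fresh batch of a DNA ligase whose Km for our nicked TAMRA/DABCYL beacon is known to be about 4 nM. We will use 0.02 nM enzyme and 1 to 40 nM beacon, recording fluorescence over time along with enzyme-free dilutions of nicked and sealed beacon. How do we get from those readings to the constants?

The signal rises because each ligation turns a nicked beacon, which already fluoresces, into a brighter sealed one. Let n and s be their respective calibration slopes in fluorescence per nM. With starting substrate S₀, product P and background B:

F = B + n(S₀ − P) + sP

Only P changes with time, so dF/dt = (s − n)dP/dt. The initial rate is therefore:

v = (initial dF/dt)/(s − n)

Early in the reaction, little substrate has been consumed, and it greatly exceeds the enzyme. The steady-state relation then applies:

v = Vmax S₀/(Km + S₀)

Fitting this relation can mislead when a beacon series reaches roughly 300 nM or more, where traces can lag and apparent rates can drop without a matching drop by gel. With Km near 4 nM, however, ten times Km is just 40 nM. Our series stays far below that region while reaching 40/44, or about 90%, of Vmax.

We therefore proceed in the ordinary way: fit all the rates from 1 to 40 nM for Km and Vmax, then divide Vmax by 0.02 nM to obtain kcat.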